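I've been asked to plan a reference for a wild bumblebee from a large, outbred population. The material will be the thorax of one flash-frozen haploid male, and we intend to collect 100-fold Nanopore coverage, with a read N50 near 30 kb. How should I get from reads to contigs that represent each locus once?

Nanopore errors are the obvious worry, but this depth gives ample support for a polished consensus.

Wild, outbred material makes me think of competing versions within one input. Where versions diverge, a reconstruction branches and breaks, and trimming its output cannot reconnect it. In a heterozygous diploid, that can justify discarding reads assigned to redundant allelic contigs, reassembling until none are flagged, and choosing the best round.

But those branches require two haplotypes in the sequenced animal. My male has one, however variable his population is. There are no alternative allele reads to remove, and similar contigs would more likely be repeats or paralogues.

I'll assemble once with Flye, polish, and record the usual size, N50 and BUSCO scores.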